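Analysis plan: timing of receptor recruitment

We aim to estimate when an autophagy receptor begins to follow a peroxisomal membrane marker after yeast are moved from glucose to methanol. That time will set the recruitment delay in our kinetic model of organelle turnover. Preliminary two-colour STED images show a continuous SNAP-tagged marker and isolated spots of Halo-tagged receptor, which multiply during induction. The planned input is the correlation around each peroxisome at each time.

The preliminary images will establish location only. Sparse STED detections yield mostly random profiles, so rising expression could raise correlation and create a false onset.

For the model, we will image the marker by STED using HaloTag, which typically labels more densely than SNAP, and acquire receptor-GFP confocally. Pearson's r will be calculated along STED-defined contours and interpreted at confocal resolution, alongside receptor intensity. Because support for GFP is qualitative, we will first test profile repeatability on glucose. Times with barely detectable receptor will count as undetermined when we estimate the delay.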